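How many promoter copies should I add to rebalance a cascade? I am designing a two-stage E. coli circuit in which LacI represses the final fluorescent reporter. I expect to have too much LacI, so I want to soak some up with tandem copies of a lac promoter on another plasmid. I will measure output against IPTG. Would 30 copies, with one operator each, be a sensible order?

Choose the repeat unit before settling on a number. In E. coli TetR sensors and inverters, arrays of bare operators affect output more than intact-promoter arrays with just as many operators, so a count alone does not specify decoy strength. You have a different repressor, which makes that a reason to compare designs. Bare operators are still the best first bet.

Make your 30-promoter array and an array of 30 copies of the same operator on the same vector. For the latter, use varied 10–30 bp spacers, exclude sigma factor binding elements and add a downstream terminator. Run full IPTG curves for both beside the empty vector, which can itself change growth and output. Compare basal signal, fold induction and midpoint.

Avoid ordering a huge array for safety. With TetR, additional sites make a sensor leakier, and a few hundred can leave it barely responsive, so watch for the same in your cascade. Order the matched pair now, then trim the stronger design to the shortest length that restores your output range.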